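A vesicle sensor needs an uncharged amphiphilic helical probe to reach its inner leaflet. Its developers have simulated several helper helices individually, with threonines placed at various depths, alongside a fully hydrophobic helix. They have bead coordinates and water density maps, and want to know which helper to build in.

Threonines partway down can pull water from the interface. Central ones lie too far away, yet still displace tails, which lowers the crossing barrier. Water maps therefore undervalue them, and we must measure the missing tails.

Let T be the mean tail bead count within 2.0 nm of the helix laterally and 0.5 nm of the midplane vertically. Depletion is then D = T(hydrophobic) − T(helper). Prefer large D, consulting water when values agree within replica error. Since evidence across laboratories is mixed, recheck the cutoffs and verify finalists by free-energy calculation.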